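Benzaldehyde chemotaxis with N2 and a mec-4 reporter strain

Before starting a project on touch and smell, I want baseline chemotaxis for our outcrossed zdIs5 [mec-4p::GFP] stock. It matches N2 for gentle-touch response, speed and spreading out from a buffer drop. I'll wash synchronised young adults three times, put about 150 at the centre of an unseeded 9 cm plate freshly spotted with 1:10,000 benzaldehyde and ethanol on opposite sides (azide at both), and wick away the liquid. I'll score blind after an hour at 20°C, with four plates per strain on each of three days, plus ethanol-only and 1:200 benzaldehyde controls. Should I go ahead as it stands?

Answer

The first thing to ask with a reporter strain is whether it could change where worms end up for reasons unrelated to smell. zdIs5 labels the gentle-touch neurons, and animals with impaired touch cells can be lethargic, which would matter in a timed assay. But your stock matches N2 for touch, speed and dispersal from a drop, so the plausible ways of getting stranded at the origin are already covered.

Could the transgene or its background affect olfaction itself? Attraction to dilute benzaldehyde relies mainly on AWC, where this promoter is not expected to drive expression, and the construct makes GFP rather than an altered MEC-4 channel. Outcrossing will have removed most unlinked mutations. A linked effect remains conceivable, but detecting such a difference is exactly what your baseline is for, so it is no reason to delay.

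The concentration also deserves a thought, because benzaldehyde can repel when very concentrated and gives weaker attraction as you dilute it. Both of your dilutions are on the attractive side. The 1:10,000 spot may give a moderate index, which is useful because a saturated response could conceal a small deficit. If it comes out low, the 1:200 plates will show whether the worms can perform, and the ethanol-only plates will reveal any directional bias.

Finally, an hour is long enough for some adaptation to benzaldehyde, which can make animals drift away after arriving. Here the odour is dilute and freshly spotted, the worms have no prior exposure, and azide holds them where they arrive. Having azide at both spots also makes accidental trapping symmetrical, so the endpoint should reflect their initial choice well.

So yes, go ahead as it stands. Four plates per strain on three separate days, scored blind, is a reasonable design for establishing a baseline and seeing how much it varies between days. I am confident the result will be interpretable, and I would expect the two strains to look much alike.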